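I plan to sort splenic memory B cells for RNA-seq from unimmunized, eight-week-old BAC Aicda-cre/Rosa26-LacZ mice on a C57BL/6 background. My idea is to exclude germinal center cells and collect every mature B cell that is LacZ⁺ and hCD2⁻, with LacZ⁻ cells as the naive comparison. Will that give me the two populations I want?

**Best answer:** LacZ alone won't establish memory. In young, unimmunized mice of this line, splenic transitional T2 cells carry the label about as often as mature B cells, so labeling starts before maturity.

Results differ between labs, so first compare labeling in CD93⁺ T2 and mature cells in about three of your own unimmunized animals. If T2 labeling is near zero and germinal centers label well, keep your gate. If it is substantial, require independent evidence. Start with IgG or IgA, or with CD73, CD80 or PD-L2 on IgM⁺ cells outside the marginal zone gate, and accept losing some real memory cells.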